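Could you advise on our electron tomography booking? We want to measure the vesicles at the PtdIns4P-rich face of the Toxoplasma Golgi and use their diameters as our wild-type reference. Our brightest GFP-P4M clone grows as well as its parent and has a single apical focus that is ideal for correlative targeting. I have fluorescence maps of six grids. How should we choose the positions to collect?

Hold off on targeting that focus. Bright P4M can itself generate a cluster of undersized vesicles carrying dense granule cargo, without slowing growth, so your reference could describe an artefact.

First stain the clone and its probe-free parent for GRA3. If cargo is concentrated at the focus but dispersed in the parent, treat those grids as perturbed. Prepare new ones using dim P4M or the weaker binder GOLPH3, at a brightness where GRA3 matches the parent. Confirm with TgSORTLR that your target is the trans-Golgi, and collect there.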